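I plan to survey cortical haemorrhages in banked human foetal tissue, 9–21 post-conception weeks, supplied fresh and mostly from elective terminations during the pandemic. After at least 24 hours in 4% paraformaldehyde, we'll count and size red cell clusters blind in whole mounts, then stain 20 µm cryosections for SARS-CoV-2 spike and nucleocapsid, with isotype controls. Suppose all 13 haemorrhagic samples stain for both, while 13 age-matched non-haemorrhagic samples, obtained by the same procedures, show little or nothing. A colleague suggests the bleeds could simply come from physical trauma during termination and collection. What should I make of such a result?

Let's draw what trauma alone predicts. Foetal vessels are delicate, and termination and handling can certainly tear them. But both groups went through the same procedures at matching ages, and tearing a vessel doesn't make viral protein. If the bleeds were purely mechanical, we'd expect staining to be spread across both groups. To get thirteen against essentially none, rough handling would have to track infection almost perfectly, and we have no reason to expect that.

Could a bleed create the staining instead? Red cells autofluoresce after aldehyde fixation, and damaged tissue can bind antibodies nonspecifically. Either effect would have to mimic both spike and nucleocapsid while sparing the isotype controls. If those controls are clean on adjacent haemorrhagic sections, this is unlikely, especially if we see signal within tissue cells away from the clusters. Maternal blood introduced during collection is also a poor explanation, since it generally carries little virus and would still require infection in all thirteen mothers.

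That leaves a subtler possibility: infection, or the maternal illness accompanying it, weakens vessels that then give way during collection. This would preserve the association but change when the bleeding happened. We can look for haemosiderin or macrophages containing red cells, which take time to appear and would place a bleed before collection. Fresh bleeds would remain ambiguous in timing.

So we should read this result as a strong association between cortical haemorrhage and SARS-CoV-2 antigen in the tissue, which procedural trauma alone does not plausibly explain. It fits with infection contributing to vascular injury, although it doesn't establish viral replication or separate direct viral damage from an inflammatory or placental effect.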